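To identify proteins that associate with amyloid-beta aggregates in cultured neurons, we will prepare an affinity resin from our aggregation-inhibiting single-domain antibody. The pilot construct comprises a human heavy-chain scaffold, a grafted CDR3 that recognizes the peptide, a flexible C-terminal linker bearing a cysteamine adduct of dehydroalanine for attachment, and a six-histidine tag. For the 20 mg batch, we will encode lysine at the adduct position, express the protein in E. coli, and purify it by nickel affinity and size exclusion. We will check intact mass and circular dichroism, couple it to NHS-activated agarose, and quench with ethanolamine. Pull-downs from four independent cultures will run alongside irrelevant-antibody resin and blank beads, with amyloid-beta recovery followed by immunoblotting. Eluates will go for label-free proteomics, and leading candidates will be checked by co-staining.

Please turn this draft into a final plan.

Encoding lysine is a sound substitution. The cysteamine adduct is essentially lysine with sulfur replacing one methylene, and both offer a primary amine to NHS agarose. Neither gives attachment solely through the linker, because scaffold lysines and the N-terminus also react. Some antibody will be poorly oriented, but that would be equally true of the pilot, and the amyloid-beta blot will reveal a serious loss of capacity. Size exclusion into ordinary amine-free coupling buffer will remove the imidazole.

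My larger concern is what else carries the epitope. The amyloid-beta sequence exists in neurons as monomer, as aggregates, and within amyloid precursor protein and its C-terminal fragments. Once detergent releases those membrane proteins, the resin may capture them with their own partners. These would be reproducible, absent from both control resins and biologically plausible. They could even pass co-staining if the staining antibody also recognizes the precursor. How much this matters depends on epitope accessibility, which I cannot judge from the draft.

An aggregation inhibitor may also favour monomer or loosen assemblies during incubation. Dense immobilization should favour multivalent aggregates, so I doubt capture will fail outright, but a denaturing blot cannot establish which form was bound. Good amyloid-beta recovery could therefore accompany a list of proteins that never touched an aggregate.

For the final plan, make the 20 mg lysine batch, then purify, check, couple and quench it as drafted. Before committing the four cultures, run one small pull-down and examine it in two ways. Probe the eluate with an antibody to the precursor's C-terminus, and compare input with unbound material on a native blot to confirm that aggregates are depleted relative to control resin. If aggregates are captured with little precursor, proceed to proteomics and co-staining unchanged. Otherwise, hold the proteomics, since its hits could not be assigned to aggregates.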